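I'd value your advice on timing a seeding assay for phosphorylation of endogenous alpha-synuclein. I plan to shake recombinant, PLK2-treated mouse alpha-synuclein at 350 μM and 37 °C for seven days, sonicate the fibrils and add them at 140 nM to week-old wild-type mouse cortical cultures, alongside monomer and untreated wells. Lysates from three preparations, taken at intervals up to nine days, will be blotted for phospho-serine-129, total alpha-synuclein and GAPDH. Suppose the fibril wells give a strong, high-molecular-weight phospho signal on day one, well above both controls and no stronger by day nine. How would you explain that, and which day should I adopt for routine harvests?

The PLK2 treatment is what stops me. That kinase phosphorylates serine 129, so your fibrils carry the antibody's epitope before they meet a neuron. Is there enough to matter? At 140 nM you are adding roughly 2 μg per mL, and a blot detects nanograms, so even one percent sticking to the cells or being taken up could give a strong band.

The timing points the same way. Seeded phosphorylation of endogenous protein usually takes several days to appear and builds over one to two weeks. A signal at full strength on day one is most likely your inoculum. Real seeding could be growing underneath as the input is degraded, but this blot cannot separate them. The monomer control doesn't help, since monomer is retained poorly and runs low, and the total antibody sees both sources because both are mouse protein.

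I wouldn't choose a harvest day from these data. Repeat the course with S129A fibrils, which cannot be phosphorylated at that site either in the tube or after uptake, and run the fibrils alone in one lane to check for antibody cross-reaction. If you need the PLK2-treated seeds, add them to alpha-synuclein knockout neurons in parallel to measure their contribution. Extend sampling to 14 or 21 days, and adopt the earliest day when the endogenous signal is reproducibly above that background, probably around days 7 to 14.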